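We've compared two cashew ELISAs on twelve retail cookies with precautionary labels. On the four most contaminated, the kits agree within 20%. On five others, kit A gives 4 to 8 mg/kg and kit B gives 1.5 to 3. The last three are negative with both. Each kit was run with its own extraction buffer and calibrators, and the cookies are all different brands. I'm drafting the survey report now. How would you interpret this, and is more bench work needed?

Both kits detect cashew in nine of twelve cookies, but the five lower results are method dependent, and you can't say which kit is right. You can write the survey without more bench work if you give both sets of results, with units and quantification limits, and avoid averaging them.

Agreement at high levels argues against a simple calibration factor, though do confirm that both report the same thing, whole cashew or protein. The likely explanations, in order, are these:

1. The buffers and antibodies recover baked cashew differently. Because every brand differs, recipe and processing are confounded with concentration. Recovery from baked food can also fall at trace levels, so a steeper fall with kit B would fit, though these samples can't establish that.
2. One kit is biased at the low end, through matrix background in A or suppression in B. Check how close these readings are to each quantification limit.
3. Kit A is cross-reacting, particularly with pistachio, so check the labels and its validation data.

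More work is justified if a conclusion, such as exceeding an action level, changes with the kit. In that case, re-extract the five from the same homogenates, run two or three dilutions, and spike each at about 5 mg/kg. Poor dilution agreement or spike recovery points to interference. If both are fine, extraction or recognition is likelier, and cookies baked with known cashew levels bracketing your action level are the best referee. Until then, use the higher result for exposure estimates, but don't call it an upper bound, since both kits may read low on baked traces.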